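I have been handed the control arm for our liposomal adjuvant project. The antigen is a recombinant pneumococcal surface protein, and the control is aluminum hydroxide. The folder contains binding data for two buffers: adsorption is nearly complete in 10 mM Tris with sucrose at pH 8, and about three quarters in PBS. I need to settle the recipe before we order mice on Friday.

The natural first move is to take the Tris buffer because it binds the most. But adsorption does not rank potency, and these buffers also differ in salt. Using I = ½Σcz², with each ion's concentration and charge, I get an ionic strength of only about 5 mM for Tris–sucrose. Alum made that way can raise poor titers, and our liposomes would get undeserved credit.

My lead candidate will therefore contain 140 mM NaCl, with 5 mM Tris and 2% sucrose at pH 8, all as final concentrations in the syringe. PBS stays in contention, since three quarters bound is acceptable. I will repeat the binding and epitope assays, look for precipitation, and fix the mixing and standing times.

Then I will compare candidates at 0.1, 1 and 10 µg of antigen with equal aluminum, plus an antigen-only control, and pick by IgG across doses. Support for the salt effect is thin, so I would like a low-salt arm to check it for our protein. If the budget covers just one formulation, I will use Tris–NaCl.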